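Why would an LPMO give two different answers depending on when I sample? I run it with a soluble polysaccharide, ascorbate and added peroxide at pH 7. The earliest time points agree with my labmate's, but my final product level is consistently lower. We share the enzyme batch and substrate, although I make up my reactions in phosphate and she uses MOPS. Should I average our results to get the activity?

Best answer: Such curves arise when an enzyme starts at full speed but dies early. Phosphate can hasten inactivation in some LPMOs and slow copper reduction around tenfold. Because one reduction sustains about twenty cleavages, early rates can still match unless re-reduction becomes limiting. Few enzymes have been examined, so check yours instead of averaging. Run both buffers together and report initial slope and total turnover separately. If peroxide remains at the plateau, add enzyme, since a restart indicates inactivation. Compare reduction by anaerobic stopped-flow fluorescence, plotting the observed rate constant against ascorbate concentration and taking the slope.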